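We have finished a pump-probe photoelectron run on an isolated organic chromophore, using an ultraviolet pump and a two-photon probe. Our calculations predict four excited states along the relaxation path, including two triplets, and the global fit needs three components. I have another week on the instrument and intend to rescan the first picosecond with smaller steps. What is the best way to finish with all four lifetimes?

First check whether your probe can ionize each of the four states. Calculate their dominant configurations, with the triplets done separately, and take away the excited electron. The remaining hole identifies the cation state that ionization favors. Then estimate the outgoing electron's energy, using the excited state's geometry throughout:

eKE ≈ total probe energy − (correlated cation energy − excited-state energy).

A deep hole can push this to zero or below. Look hardest at any triplet without a low-lying singlet partner, since your singlet signals cannot vouch for it. Such a state could hold population for picoseconds without appearing in your fit, and smaller steps would never reveal it.

If a value is marginal or negative, spend the week on extreme-ultraviolet probing at high binding energies, or on transient absorption in an alkane with the same pump. Cover several picoseconds and beyond, seeking matched decays and rises. Check cooling with another solvent, and label those lifetimes as solution values.

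The estimate only identifies a suspect. If all four channels are comfortably open, investigate fast decay or overlapping bands.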